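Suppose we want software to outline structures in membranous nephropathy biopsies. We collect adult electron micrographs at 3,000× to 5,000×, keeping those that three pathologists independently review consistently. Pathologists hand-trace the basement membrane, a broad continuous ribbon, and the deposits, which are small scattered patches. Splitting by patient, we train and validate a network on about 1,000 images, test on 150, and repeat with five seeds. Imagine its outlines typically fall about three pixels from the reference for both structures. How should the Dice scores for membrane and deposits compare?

My first thought is that equal boundary errors might cancel in this comparison, but Dice measures overlap relative to area, and these structures have very different amounts of edge per unit area. For small errors, the loss is roughly the boundary error times the perimeter, divided by twice the area. With illustrative sizes, a three-pixel error gives about 0.95 for a ribbon 60 pixels wide, but about 0.70 to 0.85 for round deposits 20 to 40 pixels across. Changing magnification alters those numbers without changing their order.

I also wonder whether the references are equally reliable, since pathologists may disagree more about faint deposits. That could move individual scores, but keeping consistently reviewed images should limit it, and the three pixels are already measured against those tracings. To reverse the ranking, disagreement would have to harm the membrane far more than the deposits, which seems unlikely. Disputed or missed patches would widen the gap.

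So I expect clearly higher Dice for the membrane, roughly 0.9 or above against 0.7 to 0.85 for deposits, depending on their actual sizes. That gap follows from geometry despite equally accurate outlines, so I would report boundary distance alongside Dice.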